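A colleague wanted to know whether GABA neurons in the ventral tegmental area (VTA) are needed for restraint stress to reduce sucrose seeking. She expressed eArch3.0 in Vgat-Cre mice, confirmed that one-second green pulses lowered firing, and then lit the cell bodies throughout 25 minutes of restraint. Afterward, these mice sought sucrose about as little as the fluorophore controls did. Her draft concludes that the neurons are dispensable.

That conclusion is premature. In these neurons, eArch3.0 inhibition can wane within a minute despite convincing pulse responses, so most of the restraint may have been weakly inhibited. Repeat the experiment with eNpHR3.0, which can sustain suppression for half an hour, using continuous 532 or 561 nm light at about 10 mW. Evidence is limited and labs report mixed results, so first record firing in restrained pilot mice for all 25 minutes. Relative to restraint without light, suppression should be about as deep at the end as at the start.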